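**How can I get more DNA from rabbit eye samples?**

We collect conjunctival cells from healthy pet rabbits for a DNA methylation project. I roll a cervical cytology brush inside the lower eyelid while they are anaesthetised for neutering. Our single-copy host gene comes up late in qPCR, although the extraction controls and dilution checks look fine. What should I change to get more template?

Most people would reach for a stiffer brush, but abrasiveness predicts yield poorly. Cells must also be contacted, retained and released into the extraction buffer. Try a small flocked swab, which in healthy cats gives roughly five times the host DNA of a cervical brush.

That advantage may differ in rabbits, so check it. Randomly assign one eye to each device, extract identically and calculate brush Ct minus swab Ct per rabbit. With efficient PCR, 2 raised to the mean difference estimates your swab-to-brush yield ratio.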